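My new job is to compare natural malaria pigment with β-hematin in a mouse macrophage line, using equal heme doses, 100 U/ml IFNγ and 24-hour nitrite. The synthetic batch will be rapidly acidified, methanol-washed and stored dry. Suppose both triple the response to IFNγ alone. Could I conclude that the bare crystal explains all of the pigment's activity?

I would be treating two particles as though they differed only in coating. But particles formed by different routes may differ in size too, and two differences can cancel.

Rapid acidification favours nanocrystals, which give about a threefold response where parasite-sized synthetic crystals give twofold, probably because they expose more surface. Natural pigment has larger crystals but carries lipids, and can be more active than acid-precipitated material. A tie might therefore mean that smallness had made up for missing lipid, and I'd wrongly discard the lipid's contribution.

Because nanocrystals are stronger per unit mass, I need matched sizes before interpreting any result. I'll stir in the acid dropwise over 20 minutes, leave the mixture still at 70°C for 18 hours, and look for uniform 0.8–1.0 µm crystals by electron microscopy. Only a passing batch will go beside natural pigment, with no assumption about which will be stronger.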